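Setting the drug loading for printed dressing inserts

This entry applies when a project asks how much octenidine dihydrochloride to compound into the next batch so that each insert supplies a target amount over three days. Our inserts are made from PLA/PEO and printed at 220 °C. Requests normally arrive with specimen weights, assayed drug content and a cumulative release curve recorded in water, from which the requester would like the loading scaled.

The 220 °C nozzle matters here. Such heat can leave octenidine active but scarcely water-soluble, so scaling from water curves risks severe overloading.

1. Heat powder as in production, because its solubility may change.
2. Measure that solubility in 2 wt% Tween 20 at 37 °C, since supporting evidence is sparse.
3. Repeat release there with volume ≥ 3 × load / measured solubility, so saturation cannot hide releasable drug.
4. Run simulated wound fluid before fixing the loading, because surfactant probably overestimates delivery.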